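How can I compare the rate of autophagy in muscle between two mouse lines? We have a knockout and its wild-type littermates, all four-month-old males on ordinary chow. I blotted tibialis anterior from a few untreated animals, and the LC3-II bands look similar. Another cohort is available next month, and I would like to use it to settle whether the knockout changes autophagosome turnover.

A resting LC3-II band reflects both production and clearance, so similar bands can hide different rates. Block clearance with colchicine and measure what builds up.

This usually works in fed mice, but some laboratories see no rise, so begin with a pilot in your own fed wild types. Inject 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, collect the muscle at 48 hours, and normalize LC3-II to a loading control.

If LC3-II clearly rises, run both genotypes fed, sizing the groups from the pilot's variance. Flux is the colchicine mean minus the vehicle mean, and the genotype-by-colchicine interaction tests whether it differs.

If it does not rise, basal flux is unresolved. Keep the dose where it is, because 0.6 mg/kg can be lethal, and add vehicle and colchicine groups fasted during treatment. Add these too if induced flux interests you. Fasting needs explicit approval, free water and close monitoring, since 48 hours can cost about 20% of body weight. Use the shortest fast that gives accumulation, and interpret those groups as showing induced flux only.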